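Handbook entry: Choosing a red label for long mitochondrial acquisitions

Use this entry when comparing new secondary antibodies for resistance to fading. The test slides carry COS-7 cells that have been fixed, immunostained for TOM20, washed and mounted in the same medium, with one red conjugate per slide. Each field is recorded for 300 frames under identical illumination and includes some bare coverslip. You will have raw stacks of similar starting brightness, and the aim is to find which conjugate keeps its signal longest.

These stacks arise as repeated excitation destroys fluorophores anchored to a motionless target. In living cells, light damage can release mitochondrial dye into the endoplasmic reticulum, where it keeps fluorescing and inflates whole-cell readings. That calls for a mitochondrial mask in every frame. Here the cells are fixed and the fluorophores are attached to bound antibodies, so the ordinary whole-cell measurement is right.

1. Open the raw stacks, because automatic rescaling can conceal fading.
2. Outline each cell once and measure its mean intensity, C, throughout. One outline suffices because the cell cannot move.
3. Measure nearby bare coverslip, B, because camera offset and background would otherwise count as surviving fluorescence.
4. Plot [C(n) − B(n)]/[C(1) − B(1)] against frame n. Normalizing puts every cell on the same scale.
5. Record the frames to 20% loss and the final fraction remaining, since conjugates may differ only late.
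6. Compare several cells per slide so that one unusual field cannot decide the result, and choose the conjugate that fades most slowly.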